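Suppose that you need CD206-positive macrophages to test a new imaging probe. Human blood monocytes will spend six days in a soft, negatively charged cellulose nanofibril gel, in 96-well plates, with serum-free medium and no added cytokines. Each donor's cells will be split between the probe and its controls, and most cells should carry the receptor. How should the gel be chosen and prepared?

Donor variation is the usual concern, but here every donor supplies both test and control wells.

The looser part of the plan is that a material is specified by a property that several different chemicals share. Such a description invites us to buy whichever is easiest to find, although cells may respond quite differently to surfaces that are alike in charge and softness. Here the easiest purchase is commercial "anionic" cellulose, which is typically carboxylated. It leaves more than half of the cells negative for CD206, so a good probe could appear to label macrophages poorly.

The identity of the anionic group strongly affects induction, for reasons that remain unknown. At similar stiffness and substitution, expect roughly 80% positive cells with phosphate, 40% with carboxylate and 25% with sulfate. These figures rest on few donors and one phosphorylated material, so verify your supply by staining.

Obtain 0.5% phosphorylated nanofibrils with about 0.84 mmol/g of phosphate, and autoclave them at 121°C for 15 minutes. Keep dilution small by mixing one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of that mixture.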